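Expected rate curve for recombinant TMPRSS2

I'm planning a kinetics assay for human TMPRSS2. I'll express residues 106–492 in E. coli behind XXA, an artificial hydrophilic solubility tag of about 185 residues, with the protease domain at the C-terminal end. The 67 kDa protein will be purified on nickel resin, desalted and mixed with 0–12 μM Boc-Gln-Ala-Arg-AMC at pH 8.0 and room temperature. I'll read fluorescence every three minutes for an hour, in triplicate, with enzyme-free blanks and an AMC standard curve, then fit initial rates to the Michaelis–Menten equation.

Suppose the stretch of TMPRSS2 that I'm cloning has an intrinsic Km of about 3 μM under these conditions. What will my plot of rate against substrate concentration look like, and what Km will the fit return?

The tag is large, so it is fair to ask whether it could shift Km. It would have to occupy or distort the substrate pocket, but it sits at the N-terminus, separated from the protease domain by the LDL receptor and scavenger receptor domains. A hydrophilic tag that far along the chain is unlikely to exclude a tripeptide substrate.

Folding and activation are a more likely limitation. TMPRSS2 needs disulfides and cleavage after Arg255, and E. coli may give you only a small active fraction, particularly if most of the protein stays at 67 kDa on a reducing gel. However, inactive molecules mainly lower Vmax, leaving the Km of the working enzyme unchanged. I wouldn't calculate kcat from total protein without an active-site titration. Inhibition by camostat and an inactive S441A preparation would help confirm that the signal belongs to TMPRSS2.

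Substrate depletion could inflate the fitted Km if you took slopes over the whole hour with too much enzyme. Since you are fitting initial rates, just choose a dilution that keeps the first several readings linear and below about 10% conversion. Inner-filter effects should be negligible at 12 μM.

You should get an ordinary rising hyperbola, with a fitted Km of about 3 μM. The rate will be about 25% of Vmax at 1 μM, 50% at 3 μM, 67% at 6 μM and 80% at 12 μM. The curve will therefore be bending clearly but still climbing at your highest concentration, which is adequate for the fit.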